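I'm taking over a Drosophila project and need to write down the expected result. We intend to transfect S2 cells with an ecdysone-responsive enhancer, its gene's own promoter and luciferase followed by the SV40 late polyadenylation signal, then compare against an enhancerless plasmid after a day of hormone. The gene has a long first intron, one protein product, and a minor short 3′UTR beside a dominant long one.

One piece of this construct comes from elsewhere and was chosen because it hardly ever fails. Such a piece can conceal control exercised over its natural counterpart, since help only shows where there are failures to prevent.

The natural counterpart here is the fly gene's proximal polyadenylation site, which most transcripts apparently run past. In mammalian cells, an enhancer can improve cleavage at a weak site and so deliver more mature mRNA without more transcription, an effect that SV40 masks. I don't know that fly enhancers do this, and even the mammalian evidence is narrow. Still, my prediction must be conditional: more light if the enhancer drives transcription, and perhaps no gain if it acts on cleavage. I could easily misread the second outcome as hormone insensitivity.

To distinguish them, I'll locate the proximal site from 3′ end sequencing and substitute about 100 bp around it for the entire SV40 signal in both plasmids. All four will go in at equimolar doses, with and without hormone. Comparing the two enhancerless plasmids will tell me whether the fly site really is weaker in these cells. If my suspicion holds, the enhancer should preferentially lift output from that site and lower the ratio of downstream RNA to luciferase RNA, measured using linearized plasmids and DNase-treated samples. Then I'll disrupt the genomic enhancer and follow isoform proportions together with total mRNA during hormone treatment.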